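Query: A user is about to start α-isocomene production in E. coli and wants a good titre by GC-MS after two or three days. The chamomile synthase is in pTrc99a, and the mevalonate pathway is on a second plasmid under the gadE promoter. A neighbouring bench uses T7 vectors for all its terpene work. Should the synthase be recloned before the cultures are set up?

Keep the synthase in pTrc99a. Recloning pays when a lacUV5-driven pathway feeds the Streptomyces epi-isozizaene or pentalenene synthase, where pBbE7a in a host with T7 polymerase roughly triples the titre. Your pathway runs from gadE, a promoter that responds to farnesyl diphosphate, and with it the synthase plasmid matters less. For α-isocomene on this pathway, trc actually beats T7, so copying your neighbours would cost both time and product. Set up the cultures with the two plasmids you have, induce as usual and measure the titre.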